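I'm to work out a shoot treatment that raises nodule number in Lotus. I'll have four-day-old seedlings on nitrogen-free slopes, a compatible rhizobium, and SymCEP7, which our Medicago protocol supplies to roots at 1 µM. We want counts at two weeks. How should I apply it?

My only recipe describes delivery at a distance from the target, and I'll be delivering close to it. When tissue holds back most of a compound, its working concentration can say more about the obstacle than about the receptor. The root endodermis is probably that obstacle here. Without it, I could overdose the shoots and write Lotus off as unresponsive.

In Medicago the effect actually changes sign: petiole doses of 10 pM to 10 nM add nodules, 100 nM has no detectable effect, and 1 µM gives fewer, later ones. Lotus also responds positively to 10 nM, but its inhibitory threshold is unknown, so reversal is only a suspicion.

I'll use 10 nM as my positive control within a tenfold series from 1 pM to 1 µM, plus water. Each plant gets 10 µl on the cotyledon petioles, replenished daily for five days. I'll begin at inoculation, since in Medicago only root treatment needs two days' notice, while shoot treatment a day late seems ineffective.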